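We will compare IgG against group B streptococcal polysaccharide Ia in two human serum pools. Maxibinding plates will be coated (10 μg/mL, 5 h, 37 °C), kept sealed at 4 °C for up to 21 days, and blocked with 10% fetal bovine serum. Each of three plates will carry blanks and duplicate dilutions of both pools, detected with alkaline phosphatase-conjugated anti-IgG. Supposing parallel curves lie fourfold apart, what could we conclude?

For each plate, we will subtract the blanks, plot absorbance against log dilution and compare the dilutions at which the two pools give the same signal in the steep part of their curves. Parallel curves mean that one pool behaves like a dilution of the other, so a single ratio describes the difference wherever in that range it is read. If one pool reaches a given absorbance at 1:1,600 and the other at 1:400, the first has four times the binding activity.

Storage for up to 21 days raises the question of whether the coating could deteriorate enough to affect this ratio. Polysaccharide coatings generally keep well when sealed and cold. More importantly, both pools are run on every plate, so they meet antigen of the same age and density. A modest loss would lower both signals together and leave their horizontal separation essentially unchanged, while a severe loss would be evident as weak, flattened curves. Plate age therefore cannot reasonably account for a fourfold gap.

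We will calculate the ratio within each plate and report the geometric mean and range across the three. Duplicate wells ordinarily agree to within roughly 10 to 20%, so a fourfold shift is far beyond normal assay scatter. No calibrated reference serum is needed for this relative comparison.

With low blanks and agreement among the plates, we would conclude that the pool whose curve lies at the higher dilutions contains about four times as much IgG binding to polysaccharide Ia as the other, as measured by this ELISA.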